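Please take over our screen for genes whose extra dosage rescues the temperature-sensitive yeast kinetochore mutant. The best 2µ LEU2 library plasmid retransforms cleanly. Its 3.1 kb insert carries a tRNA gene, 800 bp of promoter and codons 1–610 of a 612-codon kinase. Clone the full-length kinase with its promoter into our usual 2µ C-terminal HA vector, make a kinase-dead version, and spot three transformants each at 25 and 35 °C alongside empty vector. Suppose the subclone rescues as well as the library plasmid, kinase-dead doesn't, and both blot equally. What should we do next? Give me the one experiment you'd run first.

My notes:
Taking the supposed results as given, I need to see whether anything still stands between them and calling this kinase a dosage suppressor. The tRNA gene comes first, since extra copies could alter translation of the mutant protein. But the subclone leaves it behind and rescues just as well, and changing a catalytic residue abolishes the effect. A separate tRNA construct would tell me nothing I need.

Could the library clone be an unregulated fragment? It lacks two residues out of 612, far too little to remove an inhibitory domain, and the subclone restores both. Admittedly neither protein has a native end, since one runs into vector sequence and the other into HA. Does their agreement then say anything about the normal protein? If rescue came from one particular added sequence, two unrelated tails would be unlikely to agree. But if it came from disturbing the native end, almost any tail might do, and I would see exactly these results. A blocked terminus could change the kinase's stability, location or partners. The dead version doesn't separate these readings, because an altered kinase would still need its activity, and the blot only compares two tagged proteins.

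The screen is meant to find genes whose extra dosage rescues, and we have yet to put extra wild-type protein into the mutant. I can't tell from here whether it will work, and there is a real risk that it gives no rescue at all.

So I'll first clone the untagged, full-length gene, with its own promoter, stop codon and 3′ UTR, into the same 2µ backbone. Three transformants will be spotted at 25 and 35 °C on the same plates as the library plasmid, HA subclone and empty vector. Comparable rescue would support dosage suppression. Failure would point to the altered end, and I would report only those altered alleles as suppressors.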